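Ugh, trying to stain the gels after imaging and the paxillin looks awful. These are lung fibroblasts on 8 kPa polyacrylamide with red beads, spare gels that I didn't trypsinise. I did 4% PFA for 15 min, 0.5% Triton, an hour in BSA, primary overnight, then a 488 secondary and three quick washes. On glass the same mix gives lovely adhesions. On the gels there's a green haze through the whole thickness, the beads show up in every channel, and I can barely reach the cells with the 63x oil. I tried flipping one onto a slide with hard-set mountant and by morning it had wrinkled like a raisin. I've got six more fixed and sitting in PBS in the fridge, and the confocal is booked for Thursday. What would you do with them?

I'd stain them with much longer washes and image them wet, face down on a #1.5 glass-bottom dish. The haze is most likely antibody lingering in the gel, and inverting puts the cells within the 63x's working distance. Skip hard-set mountant, which dehydrates polyacrylamide.

Try two now, one as a secondary-only control. Permeabilise in 0.1% Triton for 10 minutes, block in 3% BSA for an hour, and use your usual primary overnight. Spin the secondary and use half your usual concentration for an hour. After each antibody, rock through five 15 minute washes in PBS with 0.05% Tween, finishing with an overnight wash in the fridge after the secondary. If both gels are hazy, dilute the secondary further. If only the fully stained one is, dilute the primary. Then stain the other four by Wednesday.

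The beads are probably bright enough to bleed through. Scan sequentially, narrow the green detection to about 500 to 535 nm, and keep the pinhole at one Airy unit. Check an unstained gel in far red, and switch to a 647 secondary only if the beads are dimmer there.

On Thursday, invert each onto a drop of PBS, with a very thin spacer to protect the cells. If you still can't reach them, use a water immersion lens, or a dipping lens with the gel face up.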